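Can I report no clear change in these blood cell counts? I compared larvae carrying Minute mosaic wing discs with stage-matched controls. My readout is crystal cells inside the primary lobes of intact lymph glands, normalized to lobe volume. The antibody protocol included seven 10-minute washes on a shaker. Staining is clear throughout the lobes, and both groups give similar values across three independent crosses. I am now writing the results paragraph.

A hasty verdict that seven washes erased your effect would confuse two different measurements. That risk applies to hemocytes perched on the outside of imaginal discs. Those counts can be dominated by loose cells without washing, become informative after three or four gentle washes, and collapse in both groups after rough handling. Experience varies between laboratories, so anyone doing that assay should check a wash curve with a positive control.

You counted cells inside intact lymph gland lobes. They are fixed among their neighbors, and shaking does not select them by surface attachment. Clear staining throughout also argues against poor antibody penetration. The ordinary reading of your data stands.

Plot the density for each larva, mark which cross it came from, and estimate the genotype difference while accounting for cross. Write that you detected no clear change in lymph gland crystal cell density, and give the confidence interval so readers can see how large an effect remains plausible. Describe the staining in your methods as usual. You do not need to repeat it with fewer washes.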